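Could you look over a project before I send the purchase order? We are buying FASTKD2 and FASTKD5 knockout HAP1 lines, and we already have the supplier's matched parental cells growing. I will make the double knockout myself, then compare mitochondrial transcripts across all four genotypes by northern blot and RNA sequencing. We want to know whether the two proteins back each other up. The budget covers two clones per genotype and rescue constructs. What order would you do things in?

Hold the purchase until you have tested those parental cells. A HAP1 stock can have no detectable FASTKD2. If yours is like that, your FASTKD2 knockout should resemble the parent and your double should resemble the FASTKD5 single, whatever the proteins normally do. Second clones and rescues share that background and would not expose it. The evidence is mixed across laboratories, and nobody knows how common the absence is, so let your own cells decide.

First, run RT-PCR and immunoblots for FASTK and FASTKD1 through FASTKD5. Include positive-control cells, using 143B for FASTKD2. Probe enriched mitochondria as well as total lysate, and include a mitochondrial loading control. Trust a missing band only when the positive control works.

Second, if FASTKD2 is missing, move to a line that expresses it. You could also introduce it into HAP1 and compare with empty vector.

Third, if you still use the FASTKD5 knockout in that background, state the absence and discuss compensation only among expressed members. Put FASTKD2 into both the parent and that knockout. If the difference between them shrinks, that supports backup. I cannot tell you how much change to expect, if any.

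Fourth, reblot the family and processing machinery in every edited line, watching for increases as well as decreases. Removing FASTKD5 can reduce FASTKD3, MRPP1 and ELAC2, which could account for part of a defect. Confirm that rescue restores them too.

Fifth, compare the singles and the double one transcript at a time, scoring precursor and mature forms separately. An average can hide cooperation at one RNA and opposition at another.

Finally, label newly made mitochondrial proteins before calling anything a functional loss, as translation can hold up despite a steep fall in mRNA.

If the family is complete and the untargeted members stay steady, your original comparison stands.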